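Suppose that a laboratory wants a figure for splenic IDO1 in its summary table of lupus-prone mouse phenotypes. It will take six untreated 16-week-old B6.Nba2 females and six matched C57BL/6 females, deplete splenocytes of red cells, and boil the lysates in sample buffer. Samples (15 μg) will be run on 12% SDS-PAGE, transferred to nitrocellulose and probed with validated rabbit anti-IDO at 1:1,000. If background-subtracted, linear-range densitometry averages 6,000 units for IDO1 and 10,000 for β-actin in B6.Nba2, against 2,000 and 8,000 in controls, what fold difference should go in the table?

The table should show splenic IDO1 protein as 2.4-fold higher in B6.Nba2 than in C57BL/6, normalized to β-actin.

Each IDO1 signal is first divided by its loading control. For B6.Nba2, 6,000/10,000 gives 0.60, and for the controls, 2,000/8,000 gives 0.25. The fold difference is therefore 0.60/0.25, or 2.4. The raw IDO1 bands differ threefold, but the B6.Nba2 lanes also carry 1.25 times as much actin signal, and normalization removes that contribution. The ratios can be compared directly because the antibody is validated, background has been subtracted, the signals are in the linear range, and the mice are matched.

One might wonder whether it matters that a blot detects active and inactive IDO1 alike. It would if the entry claimed a difference in tryptophan breakdown, which also depends on haem loading and substrate supply. Here the figure describes how much protein is present, and an inactive molecule counts toward that just as an active one does, so the number is unaffected.

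A suitable entry is "Splenic IDO1 protein (Western blot, normalized to β-actin): 2.4-fold relative to C57BL/6; 16-week-old females, n = 6 per strain." The accompanying measure of spread should be calculated from the individual mice's IDO1-to-actin ratios.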